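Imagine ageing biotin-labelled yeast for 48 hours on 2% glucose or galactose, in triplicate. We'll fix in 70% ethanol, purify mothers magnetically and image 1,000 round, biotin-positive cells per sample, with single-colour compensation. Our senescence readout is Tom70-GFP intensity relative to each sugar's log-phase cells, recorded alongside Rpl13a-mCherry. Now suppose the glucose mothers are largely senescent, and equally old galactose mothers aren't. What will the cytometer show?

Let's follow a mother through the experiment. On glucose she divides, eventually slows, swells and accumulates Tom70-GFP on her mitochondria. On galactose she respires more and starts with more mitochondrial signal, but so do her log-phase counterparts, so our sugar-matched reference accounts for that. Her higher baseline could shrink the fold change somewhat, which makes the raw intensities worth keeping in view.

Then she meets 70% ethanol and is fixed almost immediately. She can't starve, recover or remodel her mitochondria while waiting on the magnet. Could we lose her fluorescence? Ethanol can dim fluorescent proteins and let soluble ones escape, but she has a cell wall, and our tags are attached to a membrane protein and to ribosomes that precipitate in place. Young references fixed alike share the dimming. To erase the contrast, the signal would have to sink into autofluorescence or fall preferentially in senescent cells, which is unlikely for these abundant proteins after rehydration.

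Finally she reaches our gates. Her biotinylated wall identifies her as an original mother, and the roundness gate removes clumps. It may also discard some misshapen senescent mothers, but it would have to remove most of them to hide a largely senescent population.

We should therefore see a broad, clearly brighter Tom70-GFP distribution in old glucose mothers, roughly severalfold above their log-phase reference. Galactose mothers should show a much smaller rise with few very bright cells. Rpl13a-mCherry should change more modestly, partly following cell size, so the disproportionate Tom70 increase will distinguish the glucose mothers.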